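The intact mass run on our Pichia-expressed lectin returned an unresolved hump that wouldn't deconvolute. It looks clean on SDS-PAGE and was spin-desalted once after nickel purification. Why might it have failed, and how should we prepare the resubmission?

The likeliest cause is yeast carbohydrate, either carried along with your lectin or attached to it. Pichia releases mannans that can survive nickel purification, are too large for a spin desalter to remove and do not stain with Coomassie. A lectin may also bind them directly. If your band is sharp and at the predicted size, I would suspect this first. If it is diffuse or runs high, heterogeneous glycosylation is more likely, giving overlapping charge states that cannot be deconvoluted. Residual salt and imidazole come next, since one spin often leaves enough to spoil electrospray.

Before resubmitting, check the sequence for N-glycosylation sites and run samples with and without PNGase F, staining duplicate gels with Coomassie and periodic acid-Schiff. A band shift indicates N-glycans, a carbohydrate smear away from the protein suggests free mannan, and a band that still stains for sugar after digestion suggests O-mannosylation. Also ask the facility whether the raw data show peaks 44 or 58 Da apart, which would point to detergent or antifoam.

For the new sample, rebind the protein to nickel and wash with 20 column volumes containing 0.5 M NaCl and 0.2 M of a competing sugar, such as methyl mannoside for a mannose binder. Follow with ion exchange, preferably cation exchange if the pI allows, as neutral and phosphorylated mannans should flow through. If there are N-glycans, digest about 50 µg with PNGase F or Endo H, leaving out the kit's SDS and NP-40. PNGase F adds about 1 Da per occupied site relative to the bare sequence, while Endo H leaves 203 Da.

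Exchange twice into 50 mM ammonium acetate and submit about 20 µL at 1 mg/mL, both treated and untreated, requesting denaturing LC-MS on a C4 column. Include the full construct sequence, since ragged leader processing is common. If the hump persists, jack bean mannosidase can trim O-glycans, or peptide mapping can confirm identity without an intact mass.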